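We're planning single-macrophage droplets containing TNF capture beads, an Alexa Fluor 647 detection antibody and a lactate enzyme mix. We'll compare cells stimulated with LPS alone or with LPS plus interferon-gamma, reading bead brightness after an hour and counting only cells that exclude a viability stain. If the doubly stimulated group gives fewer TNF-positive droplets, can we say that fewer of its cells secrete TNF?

Best answer: People will ask whether the stronger stimulus just kills cells, but you're counting only live ones.

My concern is that your treatment changes cells that sit in direct contact with the reporter and another assay's enzymes. Together, cells and reagents can damage a label, so a change in cell state may alter detection as well as the thing being detected. Cell-free standards would never reveal it.

Mouse B cells provide the warning. With lactate mix present, a sizeable, variable subset destroys Alexa Fluor 647 signal throughout the droplet, making secretion unmeasurable. Oxidation is the probable explanation. That doesn't establish the effect in macrophages, but their capacity to make oxidants is a reason to check. If double stimulation causes more fading, you could report TNF suppression where there is none.

Run both treatments with and without the mix, and image every ten minutes instead of once. For each occupied droplet, score the percentage fall from initial to lowest subsequent whole-droplet intensity. Flag those beyond the median plus three standard deviations of occupied, mix-free controls. As a diagnostic only, try 10 mM N-acetylcysteine for 30 minutes beforehand and in the droplets, which should reduce fading if oxidation is responsible.

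Report flagged fractions for both treatments and leave those cells' TNF unassigned. Claim fewer secretors only if the difference also appears without the mix.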